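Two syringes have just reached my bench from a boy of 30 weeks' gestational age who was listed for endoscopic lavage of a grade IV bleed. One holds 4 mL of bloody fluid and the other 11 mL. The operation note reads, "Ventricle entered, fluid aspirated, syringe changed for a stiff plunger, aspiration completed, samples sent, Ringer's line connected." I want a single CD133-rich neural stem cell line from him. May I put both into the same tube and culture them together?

Yes, combine them and grow one culture. You would hold a later sample apart if it had been collected after flushing began, because wash fluid produces a far smaller share of CD133-positive cells than the original ventricular fluid. Your note shows that the Ringer's line was connected only after both syringes had left, so they are two portions of the same undiluted first draw. Spin the full 15 mL now at 370 × g for 10 minutes, and plate the pellet on a coated surface in your usual neural stem cell medium.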